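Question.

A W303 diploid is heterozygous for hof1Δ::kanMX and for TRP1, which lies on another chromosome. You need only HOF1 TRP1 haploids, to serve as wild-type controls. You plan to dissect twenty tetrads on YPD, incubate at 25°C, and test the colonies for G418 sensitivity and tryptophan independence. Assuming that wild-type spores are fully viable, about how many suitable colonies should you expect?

Model answer. A frail genotype is segregating on rich agar, with only a low temperature to protect it. That can upset a Mendelian forecast, because survival at a given temperature may vary with the medium. Indeed, W303 hof1Δ spores die on YPD at 25°C, for no known reason, whereas most grow on synthetic glucose medium.

Such losses change the yield only if the wanted class contains the deletion. Here every wanted spore is HOF1, and once separated it grows regardless of its sisters' fate.

Twenty tetrads contain forty HOF1 spores, and independent assortment gives TRP1 to about half. Dissect on YPD as planned, and expect about two colonies per tetrad, with roughly twenty suitable colonies in all.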